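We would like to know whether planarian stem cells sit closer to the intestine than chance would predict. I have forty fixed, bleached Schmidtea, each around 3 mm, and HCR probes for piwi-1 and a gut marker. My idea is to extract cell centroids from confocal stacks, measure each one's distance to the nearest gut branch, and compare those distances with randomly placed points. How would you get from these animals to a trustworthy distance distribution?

Treat the animals with DEEP-Clear S1 at 37°C for half an hour before hybridizing. The gut lies deep, so missing its dim neighbors would inflate your distances and could hide an association. S1 makes interior cells both evenly labeled and brighter. Proteinase K chiefly improves access, and is redundant once you use S1.

Run the probe washes near 23°C instead of 37°C for roughly threefold signal, confirming piwi-1 specificity in irradiated worms. Choose ProLong Glass, never Scale S4, which eliminates the fluorescence. Brightness does not guarantee complete detection, so hand-check centroids beside the gut before calculating distances.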